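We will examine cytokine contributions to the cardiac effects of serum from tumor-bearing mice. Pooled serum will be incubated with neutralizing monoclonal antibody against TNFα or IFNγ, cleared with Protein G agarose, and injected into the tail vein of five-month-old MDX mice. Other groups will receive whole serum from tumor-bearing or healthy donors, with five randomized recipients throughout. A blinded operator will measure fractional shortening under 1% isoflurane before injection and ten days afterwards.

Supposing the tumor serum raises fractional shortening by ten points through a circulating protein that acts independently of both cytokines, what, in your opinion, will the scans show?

A misleading outcome would look like this: whole tumor serum raises fractional shortening, healthy serum does nothing, and both depleted sera lose activity, suggesting that both cytokines are required. Neither whole-serum control undergoes antibody incubation or bead clearance, so loss of the active protein during those steps would go unrecognized.

Nonspecific adsorption, dilution or inactivation could cause such a loss, but would have to remove much of the activity to erase a ten-point response. Agarose binds little protein nonspecifically, serum supplies abundant competing albumin, and immunodepletion is ordinarily gentle. Losses of roughly 10–20% are plausible and would cost only a point or two if the response were proportional to dose.

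Specific capture is the other route. Protein G binds the donors' own IgG along with the added monoclonal antibody, so an active protein that was itself IgG, or was carried in immune complexes, could be removed from both preparations. That could abolish the effect, but nothing given points to an antibody mediator, and most cytokines, growth factors and other secreted proteins stay in the supernatant. It is a possible exception rather than the expected result. Tumor serum treated with an isotype antibody and beads would distinguish it from true cytokine dependence if both depleted groups unexpectedly lost the response.

The scans should most likely show fractional shortening rising by about ten points from baseline in all three tumor-serum groups: whole, TNFα-depleted and IFNγ-depleted. Recipients of healthy serum should stay near baseline, since MDX cardiomyopathy progresses little in ten days. Any small handling loss will probably lie within measurement scatter, and the correct reading will be that neither cytokine in the transferred serum is required for the improvement.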